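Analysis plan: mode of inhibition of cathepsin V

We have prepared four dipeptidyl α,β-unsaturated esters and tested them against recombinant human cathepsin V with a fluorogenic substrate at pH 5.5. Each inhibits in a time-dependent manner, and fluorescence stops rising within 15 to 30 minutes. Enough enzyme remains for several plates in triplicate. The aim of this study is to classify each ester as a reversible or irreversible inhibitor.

**Primary comparison.** We will compare recovery on dilution after 1 and 12 hours of preincubation. The progress curves will not set these times. They register every inhibited form of the enzyme, including tight complexes that may remain dissociable for hours before bonding permanently.

**Samples.** Enzyme at 100 nM will be incubated with each ester at 500 nM. Both durations will have their own vehicle control, reversible reference and irreversible reference, all aged alongside the samples so that enzyme decay is not scored as inactivation. We will first confirm that the esters persist and the enzyme retains usable activity overnight. Mixtures will be diluted 100-fold into substrate at about five times Km.

**Calculation.** Curved traces will be fitted to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where P denotes product, t time after dilution, vᵢ initial rate, vₛ final rate and k the recovery rate constant. The endpoint is R = vₛ/v(control of the same age).

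**Decision rules.**

| Finding | Classification |
|---|---|
| R is negligible at both times. | Irreversible on this timescale |
| R falls towards zero. | Slow irreversible, provisionally |
| R is substantial and stable. | Reversible over 12 hours |
| Activity returns at 1 hour, but the long run is unusable. | Undetermined |

**Extension.** Twelve hours is not an established cutoff. Where R is still declining, we will choose later times from the slope of ln R against preincubation time, assuming first-order loss.

**Confirmation.** Because reversible inhibitors can also give low R, we will examine traces for upward curvature. We will also remove free ester and test by native mass spectrometry whether an adduct persists at high collision energy.

**Reporting.** Each ester will be classified individually, for cathepsin V only, with preincubation times stated. Without direct confirmation, slow bond formation will be described as inferred, since incomplete binding could contribute to recovery at 1 hour.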